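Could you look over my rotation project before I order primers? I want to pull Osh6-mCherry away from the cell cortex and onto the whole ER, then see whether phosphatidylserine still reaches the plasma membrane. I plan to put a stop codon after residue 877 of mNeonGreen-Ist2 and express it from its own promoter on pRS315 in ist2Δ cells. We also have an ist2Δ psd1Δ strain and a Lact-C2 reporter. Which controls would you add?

Your stop codon leaves a long disordered tail with nothing holding its far end. Expect that it may mislocalize and form apparent aggregates, despite the low-copy plasmid. Prenylation rescues this truncation, suggesting that the tail needs two anchors, but that would return Osh6 to the cortex. I would change the main construct.

1. Fuse Ist2 residues 704–761 to the cytosolic side of a well-behaved ER protein. Try 23- and 40-residue spacers, since Osh6 is recruited poorly right beside the ER membrane. This graft is untested, so make several versions.
2. Image them in ist2Δ with an ER marker, beside full-length Ist2. Require a nuclear ring, and redesign if weak signal or stray puncta recur.
3. Confirm that Osh6 follows the graft but not a binding-site mutant.
4. Only then score Lact-C2 and growth of ist2Δ psd1Δ without ethanolamine.

Keep your truncation as a comparison, since its transport defect could simply mean lost protein. Other labs report mixed results, and the aggregation rests on microscopy, so check how it looks with your tag.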